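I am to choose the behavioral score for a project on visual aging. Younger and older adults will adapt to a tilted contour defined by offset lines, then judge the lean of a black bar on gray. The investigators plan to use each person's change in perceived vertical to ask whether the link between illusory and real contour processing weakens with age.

Each score arises from adaptation and from how closely the test background resembles the adaptor's. Gray reduces transfer, even at equal mean luminance, so both groups could score near zero despite having the link we want to study. I will add trials with the bar over copies of the inducers, made continuous and placed midway between the adapting lines. Everyone will get both backgrounds, counterbalanced, with a separate unadapted baseline subtracted for each. I will base the age comparison on the lined scores and report the gray scores beside them.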